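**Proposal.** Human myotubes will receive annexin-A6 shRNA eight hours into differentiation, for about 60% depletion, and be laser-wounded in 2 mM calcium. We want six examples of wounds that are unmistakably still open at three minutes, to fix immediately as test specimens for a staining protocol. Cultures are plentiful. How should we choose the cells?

**Review.** One might fear that annexin depletion will block fusion, but the shRNA goes in after differentiation starts.

The natural selection tool is a short FM1-43 trace, and early readings tend to overstate success by missing later failures. After partial knockdown, about half of such traces can be indeterminate, and more cells may vanish within an hour than showed obvious leaks. Laboratories report mixed results, so anyone estimating a failure rate should check the fate of mapped cells.

That undercount may well occur here, but it matters only if the overlooked cells enter the conclusion. You need six definite leaks, and claim nothing about their frequency or about the other cells.

Go ahead with the standard dye assay. Image every one to two seconds, set the boundaries from controls with and without calcium, and fix six cells whose fluorescence is still climbing steeply at three minutes.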